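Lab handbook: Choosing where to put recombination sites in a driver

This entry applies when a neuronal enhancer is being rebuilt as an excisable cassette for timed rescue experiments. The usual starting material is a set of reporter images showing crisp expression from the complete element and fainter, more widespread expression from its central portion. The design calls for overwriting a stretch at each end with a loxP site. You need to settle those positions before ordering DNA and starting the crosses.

The usual choice is to overwrite whatever could be trimmed, but a core that works alone may fall silent between replaced ends. Failed rescue would then mislead you.

1. Start from the shortest fully specific fragment, because a leaky core may be regulated differently.
2. Substitute each end, then both, at constant length, because deletion creates different spacing and junctions.
3. Compare several marked reporter lines with the intact element, scoring target and other cells separately to catch silence or spread.
4. Approve only placements that preserve strength and pattern, since trimming cannot predict them.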